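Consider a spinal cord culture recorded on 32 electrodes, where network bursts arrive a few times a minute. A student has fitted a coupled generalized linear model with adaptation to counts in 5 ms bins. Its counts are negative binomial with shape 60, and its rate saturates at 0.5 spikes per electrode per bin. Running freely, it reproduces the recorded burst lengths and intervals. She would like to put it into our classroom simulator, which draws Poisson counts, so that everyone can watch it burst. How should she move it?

Copy the parameters across and use the Poisson sampler as it stands. Keep the same bin width, nonlinearity and adaptation updates, and do not refit.

There are models for which this would be poor advice. When strong excitation holds a network near its rate ceiling, highly variable counts supply runs of empty bins that appear to help end each burst. Take that variability away, and bursts can stay frequent while lasting longer. But this requires a mean count during bursts that is comparable to the shape parameter or above it.

Now look at her numbers. Negative-binomial variance exceeds Poisson variance by the factor 1 + λ/r, for mean λ and shape r. Her mean can never pass 0.5, and her shape is 60, so the excess is under one percent even at the height of a burst. Both samplers leave about 61% of those bins empty. Her model is already Poisson for practical purposes.

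She should finish as with any port, by running it freely and checking burst lengths and intervals against the original code.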